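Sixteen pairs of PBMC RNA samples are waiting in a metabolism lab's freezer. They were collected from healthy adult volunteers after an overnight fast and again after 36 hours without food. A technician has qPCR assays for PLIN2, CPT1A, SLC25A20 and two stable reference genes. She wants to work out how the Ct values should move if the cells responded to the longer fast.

These donors are human, so her panel fits. Switching to decreases in Srebf1, Insig1 and Scd1 is needed for mice fasted for 24 hours, whose PBMCs lack a clear rise in her three targets.

In people, released fatty acids activate PPARα, and its target transcripts accumulate. Each doubling of template saves one PCR cycle, lowering ΔCt, the target minus mean reference Ct. Hence 2^−(36-hour ΔCt − overnight ΔCt) should exceed one. She can proceed as planned, checking a few pairs first because results vary among labs.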